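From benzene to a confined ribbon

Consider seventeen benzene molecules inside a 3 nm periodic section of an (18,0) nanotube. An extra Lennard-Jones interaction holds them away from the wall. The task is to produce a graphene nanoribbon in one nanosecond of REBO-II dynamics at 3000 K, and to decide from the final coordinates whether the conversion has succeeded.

The unmodified potential falls short because hydrogen remains bound and blocks complete fusion. Two remedies suggest themselves, and both cause trouble. Further heating is found in practice to destabilize the host, while generous weakening of C–H bonds can collapse the carbon into clumps or cages. The collapse might reflect edges left with too little hydrogen.

The working method is a slight weakening. Increase the exponent β of the C–H attraction from 1.4344 to 1.54 Å⁻¹, preserving all other parameters and all hydrogen atoms. An isolated bond then costs about 3.8 eV to break instead of 4.5. The margin is small: successful values vary by precursor within approximately 1.50–1.56. Since the adjustment targets a known product, the trajectories are not evidence of real kinetics or pathways.

Assess two quantities together. Hexagon count tracks the network, and the mean distance of guest atoms from their best-fit plane distinguishes a flat strip from a cage. Starting from 1.54, adjust by 0.01 at a time, increasing β when hydrogen-rich fragments remain and decreasing it when the product clumps or curls.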